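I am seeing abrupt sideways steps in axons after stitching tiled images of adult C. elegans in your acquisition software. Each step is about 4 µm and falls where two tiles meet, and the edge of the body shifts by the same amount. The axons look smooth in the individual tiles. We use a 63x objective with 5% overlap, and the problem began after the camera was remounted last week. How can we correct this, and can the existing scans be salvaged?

The camera is almost certainly rotated slightly relative to the stage. Because the body edge shifts too, the steps are stitching artifacts. Across a 200 µm field, 4 µm corresponds to about one degree.

To confirm, move a bead across the field using only stage X. If it drifts vertically, rotate the camera until it stays on one pixel row, then redo the camera-to-stage and pixel size calibrations at 63x. Use 10 to 15% overlap in future.

Your scans should be recoverable if you kept the individual tiles. Restitch copies with Fiji's Grid/Collection Stitching, with Compute overlap enabled. If 5% gives too little to match, use a brightfield channel or correct the tile coordinates for the measured angle. If only fused images remain, exclude the seams from scoring.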